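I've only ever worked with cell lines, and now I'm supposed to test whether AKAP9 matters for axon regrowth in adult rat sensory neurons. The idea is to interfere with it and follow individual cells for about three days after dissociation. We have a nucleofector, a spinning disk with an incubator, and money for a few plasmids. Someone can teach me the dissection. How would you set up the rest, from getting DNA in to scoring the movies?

I'd use CRISPR knockout, which acts quickly enough in these neurons. The dominant negative AKAP9 fragment that displaces it from the Golgi reduces viability too much for long movies, and dying cells mimic failed regrowth.

1. Get BFP-marked Cas9 plasmids with two independent AKAP9 guides and a non-targeting control, plus membrane GFP for tracing.
2. Digest ganglia in about 2 mg/ml collagenase for 60 to 90 minutes at 37 °C, then briefly in trypsin. Triturate gently and spin through 15% BSA to remove myelin.
3. Nucleofect roughly a million cells (one rat) with 0.5 to 1 µg of each endotoxin-free plasmid, at most 2 µg in total, using the manufacturer's rat DRG program. Add warm medium immediately, and expect substantial losses. Practise with GFP first.
4. Plate sparsely on glass coated with poly-D-lysine and laminin (10 µg/ml), in Neurobasal-A with B27 and glutamine. Change the medium after two hours.
5. Axons usually start at 24 to 30 hours. From about 12 hours, image tiled fields at 10x or 20x every 20 minutes, with low laser power, autofocus, humidity and 5% CO2.
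6. Score BFP-positive cells blind in Fiji with SNT, recording initiation time, longest axon, growth rate and branching. Calculate the fraction of viable, initially axonless neurons that initiate, and check separately that survival matches controls. Compare similar soma sizes, aiming for 30 cells per condition from each of three or four rats, with rat as the replicate.

Validate your guides by staining parallel dishes for AKAP9 and GM130 at 48 hours, as depletion may be incomplete earlier. If growth starts before depletion, replate after two or three days to restart it. Back up any phenotype with shRNA, also using replating.

Knockout removes AKAP9 everywhere, so to test its Golgi role, use the GM130-binding fragment for short readouts at 24 to 36 hours. The PACT fragment is better for testing its centrosomal role.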